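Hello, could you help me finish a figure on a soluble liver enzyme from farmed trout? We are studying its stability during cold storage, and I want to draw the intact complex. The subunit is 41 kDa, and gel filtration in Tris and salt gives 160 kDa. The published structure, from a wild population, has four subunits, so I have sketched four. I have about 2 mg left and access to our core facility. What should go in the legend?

For now, write "apparent mass 160 kDa, stoichiometry provisional". Columns respond to shape and dilute the sample, so a hexamer can elute just like your expected tetramer. Align your fish's sequence with the published one, since a single cysteine can change the assembly. Run SDS-PAGE with and without reductant. Then ask the facility for native mass spectrometry at several concentrations, backed by mass photometry, with and without DTT if you see linked dimers. Draw the species they find, and state the concentration, buffer, redox state and sequence variant.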